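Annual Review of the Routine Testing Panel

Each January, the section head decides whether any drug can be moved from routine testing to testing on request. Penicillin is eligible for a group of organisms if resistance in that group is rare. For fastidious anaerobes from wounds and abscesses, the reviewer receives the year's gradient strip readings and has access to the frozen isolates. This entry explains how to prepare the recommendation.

Do not drop penicillin on strip results alone. Strips tend to give low penicillin minimum inhibitory concentrations (MICs) in these organisms and may conceal around half the resistance. That size is weakly supported, so measure the shortfall locally and never apply a fixed multiplier.

1. Retrieve all strip-susceptible isolates, or a random sample, along with the resistant ones. This step matters most, because missed resistance can be found only among isolates that were called susceptible.
2. Test them by agar dilution, which is the reference method. Use doubling dilutions spanning the breakpoint in Brucella agar with 5% sheep blood, hemin and vitamin K. Spot about 100,000 colony-forming units, and include reference strains to verify the run.
3. Read after 48 hours anaerobically, extending only if drug-free controls grow poorly. Interpret both methods with the same breakpoint so that differing definitions cannot create disagreements.
4. Compare the paired results. At least 90% of MICs should agree within one doubling dilution, and at least 90% of categories should match. Flag disagreements that merely straddle the breakpoint, since small variations there can change a category.
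5. Divide false-susceptible results by reference-resistant isolates to obtain the very major error rate. Aim for 3% or less. Dividing by all isolates would make poor detection look acceptable.
6. Base the recommendation on the reference resistance rate. After sampling, use p + (1 − p)q, where p is the fraction of the collection that was strip-resistant and confirmed, and q is the fraction of retested strip-susceptible isolates found resistant. The second term restores the missed resistance.
7. If agar dilution is unavailable, cross-check with a nitrocefin beta-lactamase test, but defer the panel change because a negative result cannot exclude resistance. Give the strip count, percentage and confidence interval, stating that susceptible results were unconfirmed and the true frequency may be substantially higher.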